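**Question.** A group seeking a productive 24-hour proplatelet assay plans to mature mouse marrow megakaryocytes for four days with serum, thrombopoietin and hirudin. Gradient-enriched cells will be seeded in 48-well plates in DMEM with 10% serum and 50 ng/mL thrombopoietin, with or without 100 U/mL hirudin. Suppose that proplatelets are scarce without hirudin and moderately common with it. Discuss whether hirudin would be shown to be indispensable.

**Model answer.** Both arms inherit a background designed for an earlier, growing stage. If such a background restrains the final stage, for instance by keeping cells in cycle, an additive can appear essential when it is needed only in that background.

The shared ingredient here is serum. It supports polyploidization, but probably draws mature cells out of G1, where nearly all proplatelet formation occurs. The result would establish that hirudin helps in serum. Calling it indispensable would go too far, and the group might also settle for an unnecessarily low yield.

In fact, serum withdrawal after enrichment can increase proplatelet formation by marrow cells even without hirudin. G1 arrest is the likely explanation, although the gain is not found consistently across laboratories and needs local confirmation.

The group should retain serum for maturation and add two assay arms. Cells fresh from the gradient should be gently washed without serum and immediately suspended in warm, serum-free DMEM, with or without hirudin, keeping thrombopoietin unchanged. All four arms should be compared in at least three independent preparations, with viability and absolute counts recorded.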